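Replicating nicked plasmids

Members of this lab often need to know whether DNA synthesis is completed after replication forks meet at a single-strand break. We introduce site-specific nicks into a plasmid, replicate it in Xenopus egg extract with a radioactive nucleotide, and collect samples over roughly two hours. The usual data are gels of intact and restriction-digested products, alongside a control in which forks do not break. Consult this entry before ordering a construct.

1. Do not multiply Cas9 nickase targets to raise collapse. Extract reseals nicks quickly, which makes extra targets attractive, but five in tandem can eliminate detectable completion. Cas9 probably remains bound and gets in the way. That mechanism is unproven, and intermediate numbers, wider spacing, other variants and cells are untested.

2. Use protected, enzyme-free nicks by default, because they combine near-total collapse with efficient repair. Order six tet operators alternating with five Nb.BsmI sites on one strand, at 23 bp intervals. Nick and gel-purify the plasmid. Give Tet repressor an hour to bind, and put it in the replication extract as well. It hinders ligation without halting forks, so omitting it provides the no-collapse control.

3. When the question requires Cas9, order one target. Introduce the complex during the last ten minutes of licensing, with nuclease-dead Cas9 in parallel. Make sure the guide cannot target the loading control. Plan roughly six replicates because scatter is large.

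4. Quantify collapse on early, undigested samples, since rapid repair lowers the estimate. Each event produces one linear daughter (L) and one circular daughter (C), so the monomer signals give f = 2L/(L + C). When the linear band is hidden, substitute f = 2(1 − C/C₀), where C₀ is the control's peak circular signal.

5. Extract the two-hour samples with phenol–chloroform. Spin columns discard high-molecular-weight repair products.

6. Digest and measure the fragment containing the nick sites, because broken molecules can disappear without finishing synthesis. Divide by a control fragment, then by the same ratio from the no-collapse reaction. Include slightly shortened products, as completed repair often removes whole repeats.

7. Compare the result with 1 − f/2, adjusted for replication efficiency. Unbroken daughters contribute signal regardless, so 20% collapse would leave 90% of control with no repair at all.

8. Follow a negative Cas9 result with the protected-nick plasmid as a positive control. Also ensure that forks can converge, because a lone collapsed fork is not expected to restart with either substrate.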